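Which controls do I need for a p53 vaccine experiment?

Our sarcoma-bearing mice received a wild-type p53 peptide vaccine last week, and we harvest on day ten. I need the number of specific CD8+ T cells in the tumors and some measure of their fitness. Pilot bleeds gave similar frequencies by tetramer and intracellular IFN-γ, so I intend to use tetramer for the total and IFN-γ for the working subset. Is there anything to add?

Agreement in blood doesn't validate that total in tumors. There, self-reactive cells may escape tetramer staining while still responding weakly to generous peptide, so your "subset" can be the larger number.

Run both assays on tumor and matched blood, stimulating for five hours at 1 µg/mL. Remove background, then take tetramer over IFN-γ. A drop below one confined to tumors suggests missed cells. Evidence across antigens is thin, and neither assay catches everything. Judge fitness separately, comparing peptide dose response, cytokine per responding cell, and CD107a exposure with splenocytes.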